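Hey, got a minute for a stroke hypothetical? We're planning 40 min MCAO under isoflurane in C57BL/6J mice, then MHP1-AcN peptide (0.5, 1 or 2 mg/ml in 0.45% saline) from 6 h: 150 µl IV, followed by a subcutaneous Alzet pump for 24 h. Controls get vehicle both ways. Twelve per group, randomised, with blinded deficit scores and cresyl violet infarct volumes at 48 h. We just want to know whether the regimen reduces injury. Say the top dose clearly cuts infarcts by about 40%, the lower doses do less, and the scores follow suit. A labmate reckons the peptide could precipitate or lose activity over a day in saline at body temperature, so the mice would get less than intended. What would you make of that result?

I'd start with which way your labmate's worry would push the result. A peptide can certainly aggregate, stick to the reservoir or degrade over a day at body temperature. But that would leave the mice with less active drug and move them towards the vehicle group. It could explain a disappointing result, but it gives me no plausible route to a 40% smaller infarct. Even if the pump delivered nothing useful, the benefit would still belong to the regimen, with the IV bolus doing the work. Precipitation should also be worst at the highest concentration, yet that group does best, so any loss hasn't erased the differences between doses.

I also wonder about 150 µl of half-normal saline going into a mouse with a swelling brain. That is about 75 µl of free water against roughly 15 ml of body water, or around a 0.5% dilution once distributed. It is small, and the controls get the same fluid and pump implantation, so it can't account for a benefit that grows with peptide concentration.

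So I'd read the result as good evidence that this regimen, started at 6 hours, reduces injury at 48 hours in your model. The comparison is randomised and vehicle-matched, the effect is graded with dose, and the blinded deficit scores agree with the histology. I'd report the doses as nominal amounts administered. Measuring soluble, intact peptide after a day at 37 °C would be useful if you later want to optimise the formulation or establish what the pump delivers, but your conclusion that the regimen works doesn't depend on it.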